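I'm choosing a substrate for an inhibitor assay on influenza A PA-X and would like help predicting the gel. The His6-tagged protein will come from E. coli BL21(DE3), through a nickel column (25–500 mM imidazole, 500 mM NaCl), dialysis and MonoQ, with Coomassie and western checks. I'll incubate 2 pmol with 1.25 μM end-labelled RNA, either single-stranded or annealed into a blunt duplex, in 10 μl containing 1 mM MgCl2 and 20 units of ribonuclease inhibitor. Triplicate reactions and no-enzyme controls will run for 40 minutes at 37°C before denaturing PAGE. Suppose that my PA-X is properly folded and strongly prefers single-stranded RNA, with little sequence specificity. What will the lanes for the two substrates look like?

I'll start with what this kind of gel assay needs from the classic nucleases it was built around: enough turnover, and a preparation whose activity comes from the intended enzyme. Here 2 pmol of protein faces 12.5 pmol of RNA, so roughly six cuts per enzyme in 40 minutes would consume much of the full-length material. That is a modest demand, even though the PA nuclease domain is generally slower with magnesium than manganese.

Could an E. coli nuclease be cutting instead? The inhibitor targets RNase A-type enzymes, sparing both PA-X and bacterial RNases. However, high-salt nickel purification followed by MonoQ should leave little contamination, and erasing the contrast would take enough duplex-cutting activity to rival 0.2 μM PA-X. I think that unlikely. An identically purified catalytic mutant would confirm the attribution before screening.

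I therefore expect the single-stranded lanes to show a depleted full-length band above a ladder or smear of shorter products. Only fragments retaining the label will appear, so further cutting shifts the signal downwards. The duplex lanes should resemble the no-enzyme controls, with one strong band at the labelled strand's full length, since the gel separates the strands, and at most faint products. I'd use the single-stranded substrate, at partial digestion, for the inhibitor assay.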